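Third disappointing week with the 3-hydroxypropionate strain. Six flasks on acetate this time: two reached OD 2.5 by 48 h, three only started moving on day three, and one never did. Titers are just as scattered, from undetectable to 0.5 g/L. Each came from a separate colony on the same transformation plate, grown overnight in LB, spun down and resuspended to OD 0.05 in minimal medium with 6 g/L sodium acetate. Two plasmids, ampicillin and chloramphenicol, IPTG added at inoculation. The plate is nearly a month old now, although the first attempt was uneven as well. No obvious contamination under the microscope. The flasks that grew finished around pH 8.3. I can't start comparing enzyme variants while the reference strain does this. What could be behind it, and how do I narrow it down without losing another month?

The likeliest cause is the jump from LB into acetate at low density while inducing, which gives long, erratic lags and favours nonproducers. The old plate and plasmid loss probably add to it.

Retransform and make glycerol stocks. Preculture in minimal medium with 2 g/L each of glycerol and sodium acetate, then acetate alone. Inoculate growing cells at OD 0.2 and induce near 0.6 with 0.1 mM IPTG. Use carbenicillin, plus 100 mM MOPS at pH 7, because acetate consumption raises pH.

Run three clones in triplicate, adding uninduced controls, and finally plate with and without each antibiotic to check plasmid loss. Differences between clones suggest genetics, scatter within clones suggests handling, and poor growth only with IPTG indicates burden. If scatter persists, compare variants using glycerol-grown, induced cells resuspended in acetate at OD 5.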